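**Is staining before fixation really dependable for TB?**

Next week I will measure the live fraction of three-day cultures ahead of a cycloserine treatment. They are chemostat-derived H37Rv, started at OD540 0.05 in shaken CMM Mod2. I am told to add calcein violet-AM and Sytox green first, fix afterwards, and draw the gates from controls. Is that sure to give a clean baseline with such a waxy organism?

**Best answer:** Yes, you can rely on it for those cultures. They read about 90–95% calcein-only, probably because loading is easy and both stains survive fixation. The fraction falls after about four days as cells become double-positive, so keep to day three.

Stain for an hour at 37°C in darkness, pellet, then fix. Use unstained cells for the calcein cutoff, stained young untreated cells for the live Sytox boundary, and stained heat-killed cells for the dead gate. Don't excuse a much lower reading as waxiness. Check gates, age, dye freshness and clumps, and add cycloserine once the baseline is around 90%.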